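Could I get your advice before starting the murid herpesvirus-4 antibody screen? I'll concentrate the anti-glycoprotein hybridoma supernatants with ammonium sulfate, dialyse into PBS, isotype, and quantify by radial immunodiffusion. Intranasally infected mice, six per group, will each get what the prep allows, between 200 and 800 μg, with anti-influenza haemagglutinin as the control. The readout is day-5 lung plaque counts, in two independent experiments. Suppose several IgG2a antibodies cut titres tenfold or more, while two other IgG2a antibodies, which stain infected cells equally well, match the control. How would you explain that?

My first thought is dose, since the two failures might be the poorest producers. But even 200 μg in a mouse gives very roughly 50 to 100 μg/ml in plasma, well above what a decent antibody needs to saturate its target, and IgG2a lasts for days. Lung levels will be lower, so a fourfold range could alter the degree of protection. To turn a tenfold reduction into nothing, though, it would need to straddle a steep threshold, which seems unlikely at these doses.

Next I wonder whether the nominal doses are real. Radial immunodiffusion was developed for serum proteins and assumes that sample and standard precipitate alike. A monoclonal can depart somewhat from a polyclonal standard, and ammonium sulfate brings down bovine proteins from the medium. Still, these are intact mouse immunoglobulins of one subclass, and mouse-specific antisera should ignore the bovine material. I would expect modest errors, well short of turning an ample dose into a negligible one.

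That leaves me asking what equal staining shows. It establishes binding to infected cells, but says little about whether the antibody blocks entry or presents its Fc usefully to effector cells. If the cells were permeabilised, it need not even mean surface binding. Antibodies of the same isotype can recognise targets that differ in accessibility, shedding, distance from the membrane and expression in the infected lung.

I would therefore read this as a real difference in protective activity, most likely determined by the glycoprotein or epitope recognised. IgG2a and good staining are not sufficient for protection, although the screen alone won't tell you whether the successful antibodies neutralise or recruit effectors. I'd go ahead as planned, record each dose, and follow up by identifying the targets and comparing neutralisation and live-cell binding. Including a protective antibody at 200 μg in the repeat would cheaply confirm that the lowest dose can work.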